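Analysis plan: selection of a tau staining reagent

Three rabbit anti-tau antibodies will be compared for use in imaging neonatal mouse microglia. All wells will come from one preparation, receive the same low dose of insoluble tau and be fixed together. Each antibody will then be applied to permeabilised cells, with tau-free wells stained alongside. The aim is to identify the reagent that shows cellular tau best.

Reagents will be ranked by specific brightness. That rule can reverse a ranking when anti-tau mouse IgG1 is present while living neonatal microglia take up and degrade tau, because active antibodies lower the staining. Here the antibodies meet only identically treated, fixed cells, whose tau content is equal and can no longer change. A stronger specific signal therefore means better detection. We will image all wells at the same non-saturating settings, subtract each reagent's tau-free background from its signal per cell, and adopt the reagent with the highest remainder.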